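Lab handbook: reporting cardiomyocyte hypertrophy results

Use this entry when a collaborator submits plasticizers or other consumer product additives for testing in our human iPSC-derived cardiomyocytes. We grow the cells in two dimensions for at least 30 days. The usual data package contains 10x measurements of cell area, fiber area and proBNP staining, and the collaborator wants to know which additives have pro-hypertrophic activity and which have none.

1. Run NPPA and NPPB qPCR on every additive (24 hours, serum-free, nontoxic doses), because staining and morphology can miss two- to fivefold induction.
2. Include vehicle, endothelin-1 and 10 nM bryostatin-1, which checks sensitivity to moderate responses. Do not require enlargement, since even endothelin-1 may cause none.
3. Calculate 2^−ΔΔCq against two reference genes and vehicle, using four or five differentiations to capture batch variation.
4. Report inactivity only when both controls respond and both genes' upper confidence limits fall below your vehicle-derived threshold. Retest ambiguous additives, because noise can conceal activity.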